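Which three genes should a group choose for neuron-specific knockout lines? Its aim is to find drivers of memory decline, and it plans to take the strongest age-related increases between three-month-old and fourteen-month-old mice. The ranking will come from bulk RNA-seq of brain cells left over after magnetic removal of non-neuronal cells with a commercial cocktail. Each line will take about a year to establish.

The cells are defined by being left over, so nothing yet shows that a top-ranked transcript comes from neurons. Such fractions are 90% neuronal in some laboratories and carry substantial endothelium or oligodendrocytes in others.

Write a gene's signal as S = (1 − p)n + pc, where p is the contaminants' share of RNA, and n and c are expression in neurons and contaminants. If neurons never express the gene and c is constant, then

S(old)/S(young) = p(old)/p(young).

Doubling carryover thus doubles the signal, nominating a gene that would be pointless to delete in neurons.

The ranking therefore requires small p at both ages. Pilot each age, measuring Ct(marker) − Ct(Map2) in input and flow-through for Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap. Large increases throughout justify the cocktail alone. Otherwise, remove persistent oligodendrocytes with anti-O4 beads before the cocktail, and try the less established CD31 bead addition for persistent endothelium.

Measure cell and RNA yields too. If either age falls below roughly 100 ng, give both the same low-input libraries. Sequence the cohort once the markers fall sharply, and choose the three genes from that ranking.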